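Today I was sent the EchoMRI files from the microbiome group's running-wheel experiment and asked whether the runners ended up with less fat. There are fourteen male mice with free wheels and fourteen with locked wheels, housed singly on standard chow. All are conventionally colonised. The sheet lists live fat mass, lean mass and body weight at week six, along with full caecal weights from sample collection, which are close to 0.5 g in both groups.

Rejecting these scans just because they come from a microbiome project would throw away a good measurement. Fat readings become misleading when a group has a greatly enlarged caecum, as germ-free mice do, because the instrument can count a changeable portion of the contents as fat. Here both groups have ordinary caeca of about half a gram. That source of bias is absent, so scanned fat stays as my primary outcome, and I have no reason to request depot dissections.

I'll confirm that the routine calibration passed and that both groups were scanned at a similar time of day. Then I'll plot the individual values and estimate the difference in fat grams, with a 95% confidence interval. The mice lived alone, so each counts as an independent unit.

To see whether any difference goes beyond body size, I'll also fit fat mass = intercept + wheel effect + slope × lean mass. Both estimates can go back to the group as differences in whole-body fat.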